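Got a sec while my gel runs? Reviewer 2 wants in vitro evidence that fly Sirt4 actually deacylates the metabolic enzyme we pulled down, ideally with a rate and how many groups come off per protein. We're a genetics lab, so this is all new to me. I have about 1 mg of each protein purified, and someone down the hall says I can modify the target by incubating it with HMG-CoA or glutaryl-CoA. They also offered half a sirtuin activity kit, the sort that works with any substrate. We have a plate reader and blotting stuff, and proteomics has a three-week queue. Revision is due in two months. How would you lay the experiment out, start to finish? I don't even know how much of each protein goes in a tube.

I'd get both numbers from intact-protein mass spectrometry, so book proteomics today. That kit probably detects nicotinamide release (check), which can overstate deacylation because HMG substrates can make Sirt4 hydrolyze NAD+ while staying modified. Whether yours does needs checking.

Incubate 0.5 mg target with 1 mM HMG-CoA in HEPES, pH 8, for four hours at 37°C, alongside a mock-treated portion. Desalt into kit buffer.

Pilot 50 µL reactions at 37°C with 10 µM target (25 µg if 50 kDa), 1 µM Sirt4 (about 2 µg) and 0.5 mM NAD+, stopping at 0, 15, 30, 60 and 120 minutes. Include nicotinamide standards and endpoint controls with no Sirt4, no NAD+ and mock-treated target. Then repeat twice, quenching matched aliquots 1:1 with 0.5% trifluoroacetic acid.

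Blot with anti-HMG-lysine and submit the aliquots by week three. Average mass lost divided by 144 Da gives HMG groups removed per protein, and the initial slope gives your rate. If signal is weak, try glutaryl-CoA.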